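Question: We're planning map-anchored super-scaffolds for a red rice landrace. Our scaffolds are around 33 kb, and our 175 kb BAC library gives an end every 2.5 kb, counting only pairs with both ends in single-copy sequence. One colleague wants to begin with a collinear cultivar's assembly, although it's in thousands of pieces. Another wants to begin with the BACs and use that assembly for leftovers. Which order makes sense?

Best answer: False joins through repeats would be the usual fear, but your single-copy filter largely deals with those.

Look instead at how far each link travels, which is about five pieces. Imagine sorting unnumbered pages using only clues that say "this comes five pages after that". You could get five separate stacks, each apparently as long as the book, without a single clue being wrong.

Your scaffolds are the pages. Real inserts vary, so the effect is less tidy, but starting with BACs will still yield interleaved chains and an exaggerated span, even at your density. Attaching leftovers afterwards won't untangle them.

Your first colleague is right, because the BACs need larger pieces to work on. The cultivar's thousands of fragments can create those, as most of their ends won't coincide with yours. Build unique anchors between the assemblies, and merge scaffolds that are consecutive on one fragment, given at least two pieces of support. Use the relative for order, orientation and approximate gaps, and import none of its bases. Then run the BAC pairs and anchor to the map, checking marker order as you go.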